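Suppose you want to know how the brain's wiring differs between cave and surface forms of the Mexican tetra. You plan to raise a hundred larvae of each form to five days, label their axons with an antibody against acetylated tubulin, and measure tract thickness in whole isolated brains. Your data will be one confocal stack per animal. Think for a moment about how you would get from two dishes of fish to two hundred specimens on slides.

Most of you pictured forceps, and two hundred dissections is a long, tedious job. Zebrafish offer a shortcut worth borrowing. From three days onward, their larvae can break apart and leave the brain intact after acid fixation and a short enzyme treatment.

Here is the recipe. Anesthetized larvae go into 2% trichloroacetic acid in PBST, meaning phosphate-buffered saline with 1% Triton X-100, for a night at 4°C. After several washes, they rock in saline containing 1 mg/mL collagenase for ten to twenty minutes. When they start to crumble, and by twenty minutes in any case, you wash with PBST. Then you swirl the dish gently and collect brains, often with spinal cord attached.

You have changed species, so begin with about ten expendable larvae of each form. Count the undamaged brains, and stain them next to a few siblings that you fixed normally and dissected. If the tracts hold up only with dissection, you dissect. If both forms give enough brains with sound anatomy and clear axons, you put all two hundred through in bulk.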